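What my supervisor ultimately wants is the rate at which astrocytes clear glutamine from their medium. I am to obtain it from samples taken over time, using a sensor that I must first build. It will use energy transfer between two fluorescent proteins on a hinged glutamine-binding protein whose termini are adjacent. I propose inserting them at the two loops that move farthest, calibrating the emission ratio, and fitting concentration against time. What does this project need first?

An energy transfer ratio reflects both the spacing and the orientation of the fluorophores, so my most mobile sites need not give measurable clearance curves. In ParM, which binds ADP, adjacent terminal fusions respond modestly and yield more candidates in bacterial screens than two closing loops. For my protein, the winner remains open. I will therefore screen equal numbers of terminal and loop constructs, using identical fluorophore pairs and desalted lysates with and without glutamine at constant pH. After confirming purified hits, I will calibrate the better responder in medium and fit my rates with it.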